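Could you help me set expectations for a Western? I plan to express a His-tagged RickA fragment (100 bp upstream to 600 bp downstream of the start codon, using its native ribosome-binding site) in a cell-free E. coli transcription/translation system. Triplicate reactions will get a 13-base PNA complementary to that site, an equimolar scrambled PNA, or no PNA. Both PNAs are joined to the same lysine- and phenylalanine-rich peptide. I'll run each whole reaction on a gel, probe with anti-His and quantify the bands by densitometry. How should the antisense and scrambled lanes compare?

A PNA paired with the ribosome-binding site should obstruct 30S subunit loading and reduce translation. Thirteen bases are ordinarily enough for stable PNA–RNA binding, and a cell-free reaction presents no uptake barrier.

The main alternative explanation is general inhibition, since a cationic, hydrophobic peptide can bind nucleic acids or disturb ribosomes. However, the scrambled conjugate has the same peptide, concentration and base composition, so this effect should largely cancel. To mimic antisense activity, the targeting sequence would have to be considerably more inhibitory to the machinery itself. That is unlikely at low micromolar concentrations, particularly because a sequence complementary to a Shine–Dalgarno site resembles the 16S rRNA tail and should not pair with it. The no-PNA lane will reveal any shared inhibition, which would spoil the comparison only if it pushed both bands towards the detection limit.

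Loading whole reactions also raises the question of background. An S30 extract should contribute little anti-His signal, whereas some reconstituted systems contain His-tagged components. These would be equal across lanes, but could compress the ratio if they overlapped the product. A no-template lane would identify them.

The antisense lanes should therefore show a clearly weaker RickA band than the scrambled lanes, at roughly 23–27 kDa for 200 residues plus the tag. Scrambled lanes should resemble the no-PNA lanes or be slightly fainter. The depth of knockdown will depend on the excess of PNA over transcript, and the antisense-to-scrambled ratio from unsaturated bands can reasonably be read as sequence-specific inhibition.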